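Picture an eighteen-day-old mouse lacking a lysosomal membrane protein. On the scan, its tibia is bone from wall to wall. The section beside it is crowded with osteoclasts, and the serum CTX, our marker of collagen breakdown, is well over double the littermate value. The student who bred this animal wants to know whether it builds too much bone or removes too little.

Such readings probably arise because an enormous bone surface holds many osteoclasts, whose feeble contributions add up. High CTX can therefore accompany nearly failed resorption. Dividing by TRAcP 5b is unsafe, because the same fault may block TRAP secretion. So, for every line like this, watch the cells work. Here bone fills the marrow, so take mutant and littermate spleen cells, grow them on bone with M-CSF and RANKL, and measure resorbed area per osteoclast. If the mutants fall clearly below normal variation, resorption is defective, whatever the blood says.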